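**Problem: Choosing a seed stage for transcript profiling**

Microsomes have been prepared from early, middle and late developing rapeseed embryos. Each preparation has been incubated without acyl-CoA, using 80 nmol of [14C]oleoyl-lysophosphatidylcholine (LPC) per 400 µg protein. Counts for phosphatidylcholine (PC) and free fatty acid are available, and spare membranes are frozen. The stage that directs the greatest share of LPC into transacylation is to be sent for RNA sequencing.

**Background.** Microsomes contain unlabelled LPC of their own, and the product split can depend on how far the added dose exceeds it. A large excess can turn the main product from PC into free fatty acid. The dose here is 200 nmol/mg, against a pool of roughly 14 nmol/mg in safflower microsomes. Pools may also differ between stages, so the existing counts could give the wrong ranking. Arithmetic cannot undo a dose effect, so repeat the assay.

**Remedy.**

1. Purify LPC from each stage by TLC, and assay its fatty acid methyl esters by gas chromatography with an internal standard. Multiply nmol/mg by 0.4 mg to find E.
2. Give each preparation its own dose, A, close to E without exceeding it. Improve weak signals by increasing specific activity.
3. Collect samples across about 15 minutes at 30 °C. Check whether the ranking holds at 0.5, 1, 2 and 5 times E, since the high-dose shift is sparsely supported and unexplained.
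4. Separate products with chloroform/methanol/acetic acid/water (90:15:10:3) to half height. Dry the plate, then use heptane/diethyl ether/acetic acid (70:30:1) to full height.
5. Record PC plus diacylglycerol counts as T and fatty acid counts as H. Diacylglycerol probably arises from new PC, so omitting it penalises stages that convert PC quickly.
6. Rank the stages by T/(T + H) at the matched dose.
7. To compare amounts, work out S = stock specific activity × A/(A + E) for each stage, then take PC formed as about T/(2S). This assumes that added and resident LPC are used alike. Uncorrected amounts will be about half as large.

**Verification.** Treat the PC with phospholipase A2. Similar labelling at both positions fits transacylation, but about 90% at sn-1 suggests acyl-CoA carry-over. Choline-labelled LPC should label PC and glycerophosphocholine, and any labelled phosphocholine raises the possibility of phospholipase C. The final ranking reflects isolated membranes and may differ from flux in intact embryos.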